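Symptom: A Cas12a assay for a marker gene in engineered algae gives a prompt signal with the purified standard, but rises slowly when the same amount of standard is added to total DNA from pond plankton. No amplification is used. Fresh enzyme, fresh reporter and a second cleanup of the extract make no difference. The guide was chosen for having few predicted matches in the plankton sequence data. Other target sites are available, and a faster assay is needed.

Remedy: Reselect the guide by the composition of its seed. Unrelated DNA delays Cas12a at decoys, which carry both a PAM and a seed match. The time lost depends on the length of each stop as well as the number of stops, and guides with equally frequent decoys can be slowed by severalfold different amounts.

1. For every candidate, take the first eight spacer bases next to the PAM, reading the guide strand. Calculate the purine, GC and uracil fractions. Whole-spacer GC content conceals these.
2. Favor seeds with about five or more purines, and then those with low GC. These tend to be slowed least.
3. Set aside pyrimidine-rich seeds, particularly uracil-rich ones, which tend to be slowed most. Low GC should come mainly from adenine.
4. Consult decoy counts afterward, especially for abundant repeats. In AT-rich DNA, minimizing counts alone favors GC-rich seeds and can give you a more inhibited guide.
5. Run the shortlisted guides and the current one in triplicate, with and without target-free plankton DNA at the working concentration. Keep the target amount constant and include no-target controls for both conditions.
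6. Subtract the controls and find the time to half of the plateau fluorescence.
7. Calculate r = (half-time with background) / (half-time without background). A value near 1 indicates a robust guide. Even a good seed may take about half again as long, while a poor one may take several times as long.
8. Select the shortest half-time with background. The fastest guide in buffer can be overtaken, and the lowest r need not belong to the fastest guide.

Limits: The composition rules come from a small body of evidence with AsCas12a, nanomolar target and synthetic random DNA. Exceptions occur, and the mechanisms are unproven. Other orthologs, compositionally biased genomes and much scarcer targets are untested. Use composition to rank candidates rather than predict rates, and let your measurements decide.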